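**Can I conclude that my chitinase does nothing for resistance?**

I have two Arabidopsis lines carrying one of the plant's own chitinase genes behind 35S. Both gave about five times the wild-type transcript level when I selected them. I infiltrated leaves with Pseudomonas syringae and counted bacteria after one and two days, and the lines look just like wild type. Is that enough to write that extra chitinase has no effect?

That conclusion assumes an excess you may no longer have had. Within about a day of infiltration, 35S output can fall, persist or rise. Labs disagree for unknown reasons, so check your lines. Infection may also induce the native gene enough to erase your fivefold transcript advantage.

On both counting days, measure total chitinase transcript and protein in the infiltrated leaves, using infection-stable references. Divide each infected line's level by the infected wild-type level, and include time-matched mocks to see what infection changed. Claim overexpression only where an excess remains.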